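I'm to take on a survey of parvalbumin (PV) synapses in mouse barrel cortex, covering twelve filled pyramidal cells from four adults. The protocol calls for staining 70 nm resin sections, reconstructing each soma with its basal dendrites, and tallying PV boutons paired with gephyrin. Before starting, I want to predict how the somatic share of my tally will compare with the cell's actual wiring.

Antibody penetration is everyone's first worry, but sections this thin dispose of it. I'm less comfortable using one identity test across two territories. If bona fide members look different in one of them, that territory shrinks in the results while everything retained looks correct. I remember this from zebrafish hearts, where discarding cells with a faint muscle label strips real outer-layer cells from the ventricle, and general markers for that layer reveal nothing amiss.

For me, the test is gephyrin and the shortchanged territory is the soma. Between a fifth and a third of PV synapses there show none, whereas dendrites lose only a tenth or so. The somatic share will come out low, and I would understate how strongly PV cells target cell bodies.

I'll add VGAT and GABA-A receptor α1, and count PV boutons whose VGAT faces α1 on the filled cell, with or without gephyrin. I'll list all contacts beside the confirmed ones. I also need electron microscopy on a subset, to learn how often α1 fails on somata and how often on dendrites, and correct each tally accordingly.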